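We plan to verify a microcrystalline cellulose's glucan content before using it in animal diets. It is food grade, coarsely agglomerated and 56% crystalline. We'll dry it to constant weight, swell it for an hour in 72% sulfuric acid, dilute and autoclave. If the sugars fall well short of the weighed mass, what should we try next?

Moisture is the usual suspect, but drying to constant weight deals with that.

Look instead at the fixed time allowed for entering a compact particle. Samples differ in permeability, and the tightest seem to contain the least. Nematode strains, for unknown reasons, need very different digestion times before antibodies can get inside, so one schedule can give false negatives. Your agglomerates probably admit acid slowly, which could make good cellulose appear impure.

Some coarse grades resist a one-hour swell that dissolves equally crystalline powders. Ball-mill and dry a fresh sample, then swell 5 mg in 50 µL of acid for four hours at room temperature. If swelling was the problem, glucose should rise considerably while xylose and mannose hold steady. The timing is only lightly tested, and 6–7% may still be missing, so check lignin and extractives and report the remainder.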